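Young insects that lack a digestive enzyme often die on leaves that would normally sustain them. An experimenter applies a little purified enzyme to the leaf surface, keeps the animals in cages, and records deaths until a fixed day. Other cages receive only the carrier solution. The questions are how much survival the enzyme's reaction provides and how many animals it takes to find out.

Begin with what an animal can absorb. Let its food contain protein P, of which it can reach a fraction f. A surface dose d is fully accessible, and active enzyme raises the reachable fraction to F. The available protein is then fP with carrier, fP + d with inactivated enzyme, and FP + d with active enzyme.

The dose looks negligible as d/P, but the animal experiences d/(fP). When digestion is poor, f is small and this ratio can be large. Since f is seldom known, a guessed value cannot justify ignoring the dose. The design follows from this.

1. Active enzyme and carrier differ in two terms, so their contrast mixes feeding with catalysis. Active and inactivated enzyme share d, so theirs isolates catalysis.

2. An equal mass of unrelated protein also supplies fP + d. Include it to measure the protein benefit against carrier, using one wetting agent throughout. A further group given the breakdown product tests whether that product is itself food.

3. Both protein controls should give intermediate survival. Without pilot data, assume the midpoint, such as 0.45 between 0.20 and 0.70, and also try values on either side.

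4. The difference between two survival proportions has variance [p₁(1−p₁) + p₂(1−p₂)]/n. For 80% power at two-sided α = 0.05, the true gap must equal about 2.8 standard errors. Hence n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)². Comparing 0.45 with 0.70 needs about 58 per group, whereas the full gap would suggest only 12.

5. Cage mates have correlated fates. Multiply n by 1 + (m−1)ρ for m animals with correlation ρ, and use a Cox model that accounts for cages.

6. The argument assumes that only the active preparation works, so assay both, and confirm activity in the wetting agent and gut. Inactivated enzyme beating unrelated protein calls for a check on residual activity or contamination.

This nutritional explanation is inferred and has been little tested, so check the protein controls in a pilot. The effect may disappear when accessible protein is already plentiful.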